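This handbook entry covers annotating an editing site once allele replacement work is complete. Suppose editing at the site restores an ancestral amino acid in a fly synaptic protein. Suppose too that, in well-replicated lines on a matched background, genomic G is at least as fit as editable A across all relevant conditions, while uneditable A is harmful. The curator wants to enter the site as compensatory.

1. Identify what the label rests on. It is unsafe when based on ancestry alone, because an ancient G shows only that G was acceptable then. Here it rests on the fitness of all three alleles.
2. Enter the comparison of uneditable A with editable A. The harm from losing editing shows that the fly needs what editing supplies.
3. Enter the comparison of genomic G with editable A. This matters most, since any benefit of having two variants or regulating their ratio would put G at a disadvantage. G does at least as well.
4. List the conditions and genetic background, so that readers can see the scope of the annotation.
5. Skip the comparative substitution analysis. It serves large sets of sites without fitness data, and its cephalopod results vary among labs, so users must check their species sampling and ancestral editing calls. It cannot classify a single site.
6. Approve the entry as compensatory, citing the replacement lines as evidence.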